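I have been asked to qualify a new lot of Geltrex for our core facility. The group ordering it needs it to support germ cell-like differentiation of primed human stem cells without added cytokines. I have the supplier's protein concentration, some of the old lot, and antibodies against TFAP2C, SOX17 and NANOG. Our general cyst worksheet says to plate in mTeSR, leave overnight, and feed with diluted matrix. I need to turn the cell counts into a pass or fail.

If I follow that worksheet, I could reject good matrix. Waiting a day favours epiblast-like or amniotic cysts, whereas overlaying within about two hours lets germ cell-like cells appear beside amnion-like neighbours.

I will therefore apply 4% Geltrex two hours after plating. The freshly dissociated cells still need 10 µM Y-27632, so it goes into that overlay and comes out at hour 24. Since two hours is not a proven optimum, I will also try 12 and 24 hours with both lots, and judge by day 3 triple-positive fractions.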